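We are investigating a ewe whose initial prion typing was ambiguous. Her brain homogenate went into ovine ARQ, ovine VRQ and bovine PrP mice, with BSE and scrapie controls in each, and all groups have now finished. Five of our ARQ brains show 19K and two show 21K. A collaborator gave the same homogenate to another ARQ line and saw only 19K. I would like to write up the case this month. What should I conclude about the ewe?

Leave BSE open and base the call on transmission across hosts together with the blots. Recipients influence band size: goat BSE can yield occasional 21K brains in one ARQ line and uniform 19K in another. Your split therefore establishes neither contamination nor mixed infection. Scrapie can yield 19K too.

Omit negative mice lost before day 100, then multiply each line's positive fraction by its survival score. Use 1.00 when positives survive under 200 days on average, 0.83 from 200, 0.67 from 300, 0.50 from 400, 0.33 from 500 and 0.17 from 600. The BSE-like result is a VRQ product smaller than both the ARQ and bovine products.

Next, type the remaining positive brains one by one. Predominantly diglycosylated PrPSc in bovine PrP mice supports BSE, while scrapie-derived 19K is much less glycosylated. Rule BSE out only if ranking and blots both favour scrapie. Disagreement, or weak transmission everywhere, is inconclusive.

These criteria come from limited goat evidence that does not cover mixtures, so check them against your controls, ideally including sheep BSE.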